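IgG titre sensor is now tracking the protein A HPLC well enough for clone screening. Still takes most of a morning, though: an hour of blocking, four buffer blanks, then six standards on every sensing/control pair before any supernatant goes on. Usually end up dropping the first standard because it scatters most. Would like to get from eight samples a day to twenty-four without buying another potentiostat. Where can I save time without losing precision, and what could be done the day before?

The biggest saving is to stop calibrating every pair in full. I'd run six standards on two or three pairs per batch, then give the rest a baseline and one mid-range standard to scale their response. Reanalysing existing runs that way against the HPLC will show whether precision holds. If it doesn't, I'd use a low and a high standard.

The day before, I'd aliquot standards, clarify supernatants and leave the electrodes blocking overnight at 4 °C. The scattered first standard may be the surface settling on first contact with sample protein, so I'd replace the four blanks with two or three cycles of diluted, IgG-free spent medium, stopping once readings agree within about 1 mV. If it still scatters, it's probably too near the detection limit, and the range should start higher.

On the day, I'd incubate away from the potentiostat and stagger pairs five minutes apart, keeping incubation times identical. At three readings per pair and five minutes each, twenty-four samples take six hours, so the full curves are best run the previous afternoon and verified with a morning check standard. A switch box helps if reconnecting is slow.

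Standards and samples should share the same medium dilution, with an HPLC-assigned supernatant after every eight samples and recalibration if it's more than about 15% out. Single measurements will do for ranking, saving duplicates and HPLC for the leading and borderline clones.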